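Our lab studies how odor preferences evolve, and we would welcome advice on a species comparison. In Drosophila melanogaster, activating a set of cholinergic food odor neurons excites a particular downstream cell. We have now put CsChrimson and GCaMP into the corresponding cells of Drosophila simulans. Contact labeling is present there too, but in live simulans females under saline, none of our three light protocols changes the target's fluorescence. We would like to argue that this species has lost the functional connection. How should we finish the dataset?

The usual course is to add animals and test the species difference in saline, but that cannot distinguish a lost connection from one hidden by inhibition. Either can give flat traces under all three protocols, however many flies you record. Your claim needs a test with inhibitory receptors blocked.

1. Use females of one mating state, about 10-20 per group in each species. Where possible, verify activation in simulans by imaging another known target.

2. Focus on the dendrites bearing the contact label, keeping axonal measurements apart. In carbogenated saline, give 10 ms red pulses at 40 Hz for 5 s, four times, with 20 s gaps.

3. Now run the essential condition. Soak the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, and image the same dendrites with the same stimulus while the drugs remain. Test 300 µM picrotoxin plus 50 µM CGP54626 as well. These amounts come from just one fly connection and may not transfer between species, so examine both in each.

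4. Expose controls of each species, lacking retinal or the driver, to those same solutions. Removing inhibition makes cells active on their own, which could pass for a recovered connection. Require responses timed to the stimulus and missing in controls. Hold off on tetrodotoxin and excitatory blockers for now.

5. Express signals as (F − F0)/F0, using the mean between 10 s and 0.2 s before onset as F0. Take the area from onset to 1 s beyond offset, relative to the last prestimulus second. Compare per-fly averages by Mann-Whitney tests with Holm correction.

If simulans responds only in the blockers, it retains a functional pathway, although you will not know whether it is direct or where the inhibition acts. Persistent silence would still fall short of proving evolutionary loss. Publish the untreated recordings in either case.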